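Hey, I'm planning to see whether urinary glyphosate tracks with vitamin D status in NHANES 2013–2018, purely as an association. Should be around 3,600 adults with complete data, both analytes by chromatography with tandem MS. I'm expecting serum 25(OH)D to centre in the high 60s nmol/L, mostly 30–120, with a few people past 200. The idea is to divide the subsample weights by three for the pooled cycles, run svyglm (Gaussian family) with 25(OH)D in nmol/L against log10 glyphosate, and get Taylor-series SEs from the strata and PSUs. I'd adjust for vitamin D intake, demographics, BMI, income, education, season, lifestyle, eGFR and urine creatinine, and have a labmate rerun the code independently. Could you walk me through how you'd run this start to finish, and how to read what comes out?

Your vitamin D values will be somewhat right-skewed, so it's fair to ask whether the residuals could mislead you. However, survey regression doesn't require normal residuals, and Taylor-series errors accommodate unequal variance. Trouble would require a few extreme people with both large weights and unusual glyphosate values. Among 3,600 adults, a handful above 200 nmol/L is unlikely to matter, and a refit without them will confirm that.

On the measurement side, glyphosate binds metals and glass, and urine salts can suppress its ionisation. Losses would have to track vitamin D status to create an association, and isotope-labelled internal standards largely correct recovery and suppression. Non-detects deserve more attention because substitution compresses the low end, so check each cycle's detection limit and compare results using categories with non-detects as the reference.

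I'd merge the files by SEQN, take total 25(OH)D in nmol/L, and divide the glyphosate subsample weights by three. Build the design with SDMVSTRA, SDMVPSU and nest=TRUE before subsetting to complete adults, and compare those included with those excluded. Make sure intake includes supplements. Fit a crude model, then add log urine creatinine, demographics and cycle, and finally the remaining covariates. You should have roughly 45 design degrees of freedom, enough for this model. Check curvature with a spline, then have your labmate rebuild it from the raw files.

Your plan is sound, and I'd keep vitamin D untransformed. The coefficient is the adjusted difference in mean 25(OH)D per tenfold higher glyphosate, and multiplying by 0.301 gives the difference per doubling. For example, −4 would mean 4 nmol/L lower per tenfold increase, or 1.2 per doubling, which is modest against your range. Report the confidence interval, and read one spanning zero as showing which effect sizes remain plausible. Any association concerns recent exposure, since that is what spot urine captures.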